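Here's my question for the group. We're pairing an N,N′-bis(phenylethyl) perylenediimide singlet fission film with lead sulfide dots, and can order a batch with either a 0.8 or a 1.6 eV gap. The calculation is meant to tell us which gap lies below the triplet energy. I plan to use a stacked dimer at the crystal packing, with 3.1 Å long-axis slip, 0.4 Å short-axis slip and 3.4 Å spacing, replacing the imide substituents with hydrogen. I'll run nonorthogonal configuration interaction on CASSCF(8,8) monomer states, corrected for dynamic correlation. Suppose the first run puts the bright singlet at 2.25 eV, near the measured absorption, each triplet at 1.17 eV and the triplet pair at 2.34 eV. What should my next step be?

The two gaps on offer are 0.8 and 1.6 eV, and your calculated triplet is 1.17 eV. It sits 0.37 eV above one and 0.43 eV below the other, so only an error of about 0.4 eV would change which gap lies beneath it. Let us see whether anything could supply that much.

Replacing imide substituents with hydrogen is a shortcut suited to groups that steer packing without joining the chromophore's electronic system. Does phenylethyl qualify? Its ring is separated from the nitrogen by two saturated carbons, and the frontier orbitals have nodes at those nitrogens anyway. Its main influence is on the stacking, which you have retained through the crystal geometry.

A dimer also omits the surrounding solid. That matters considerably for charge-transfer states and fission rates, but a triplet is compact and neutral, so its energy should shift little. The limited active space and the correlation correction could plausibly contribute a tenth or two of an electronvolt. Matching the absorption is reassuring there, although singlet and triplet errors need not be equal.

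The triplet pair at 2.34 eV is twice the single triplet, as expected for weak coupling, so it offers no independent confirmation. It lies 0.09 eV above the bright singlet, making fission slightly uphill, but thermal energy and the entropy of separating triplets can accommodate that. Indeed, a film that undergoes fission from a 2.25 eV singlet could hardly have triplets above 1.6 eV, since the pair would cost over 3.2 eV. Structural relaxation could lower the triplet somewhat, but is unlikely to consume the whole margin on the other side.

Your next step is to order the 0.8 eV dots, with no further calculation needed for this choice. I am very confident that theirs is the only offered gap below the triplet. That makes transfer energetically allowed, while its efficiency is something the assembled film will have to show.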